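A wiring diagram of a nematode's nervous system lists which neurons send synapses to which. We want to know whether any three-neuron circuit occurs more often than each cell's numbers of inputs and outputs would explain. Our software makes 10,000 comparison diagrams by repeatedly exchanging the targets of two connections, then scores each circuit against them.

Run the analysis with at least four seeds and compare the histograms and verdicts. This is necessary because each diagram inherits connections from its predecessor, so their circuit counts are correlated. Summing the autocorrelations ρ over lags, N diagrams are worth only N/(1 + 2Σρ) independent ones. One run can therefore miss much of the spread and overstate significance. If runs conflict, add exchanges, and call lasting conflict unresolved.

Exchanges also alter the total of connected triples, so a circuit's count and its concentration, count/total, can give different verdicts. Choose one beforehand and compute both.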